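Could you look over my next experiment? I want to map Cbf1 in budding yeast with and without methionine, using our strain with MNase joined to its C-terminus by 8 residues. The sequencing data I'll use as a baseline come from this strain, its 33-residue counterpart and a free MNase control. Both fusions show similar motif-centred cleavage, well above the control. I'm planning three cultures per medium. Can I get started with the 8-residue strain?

A nuclease fusion reports binding only where it cuts above background, and your baseline shows that this one does. Linker shortening is a concern when a factor's short fusion is untested, since it can leave no detectable cleavage. You already have the comparison with the long fusion and free MNase, so no further check is needed.

Go ahead with the 8-residue strain. In each medium, collect a short calcium time course alongside free MNase, sequence the small fragments, subtract the equally normalised control counts, and compare Cbf1 sites across your cultures.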